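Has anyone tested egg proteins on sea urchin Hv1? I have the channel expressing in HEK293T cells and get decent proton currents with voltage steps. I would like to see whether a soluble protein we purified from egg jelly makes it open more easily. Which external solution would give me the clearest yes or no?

Most people would start with EGTA to eliminate trace zinc. However, chelator alone can move Hv1 gating roughly 40 mV leftward in HEK293T cells, enough to obscure albumin's activation completely. Use a bath with no chelator or added divalents.

Your homolog may behave differently, so check bath alone, protein, 1 mM EGTA and protein plus EGTA at identical pH. An effect that disappears in EGTA could still be direct. Separate binding from zinc scavenging by weakening the channel's zinc site, swapping its S3–S4 loop, and testing protein–channel association by FRET.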